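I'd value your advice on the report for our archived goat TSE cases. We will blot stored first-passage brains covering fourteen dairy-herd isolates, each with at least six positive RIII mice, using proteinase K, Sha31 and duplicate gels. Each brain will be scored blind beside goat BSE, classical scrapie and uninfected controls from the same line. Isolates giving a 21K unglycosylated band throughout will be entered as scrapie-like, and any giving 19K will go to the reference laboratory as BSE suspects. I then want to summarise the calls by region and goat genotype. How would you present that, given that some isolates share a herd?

Shared herds matter because two isolates from one herd may represent a single outbreak, and their goats may also be related. Region, genotype and herd can therefore be hard to separate. The mice show how consistently an isolate behaves, but they do not increase your sample beyond fourteen isolates, and the number of independent sources is smaller still.

The calls themselves look sound. Proteinase K trims the two forms at different points, but Sha31 binds the core retained in both, so a 19K product should not vanish from the blot. Incomplete digestion or uneven migration could shift a band, though duplicate gels and blind scoring beside controls from the same mouse line should expose that. Some scrapie sources can give a low band, but you would only be referring these as suspects, so that would cost a referral without producing a false diagnosis.

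Passage from goat to mouse is the step at which something could be lost or changed. A component that transmits poorly to RIII mice might never appear, so 21K throughout does not establish that the goat carried a single strain. That is unlikely to undermine your screen, because RIII mice are readily susceptible to BSE and it normally keeps its low band in them. A minor BSE component masked by scrapie remains conceivable, but at least six brains per isolate and referral on any 19K result give reasonable protection, and the term scrapie-like claims no more than you have seen.

I would go ahead with the blots as planned. Present one row per isolate, grouped by coded herd within region, showing goat genotype, the numbers of mice giving 21K and 19K out of those blotted, and the call. Summarise each region and genotype as counts in the form “four isolates from two herds”, noting herds that appear under several genotypes. Keep the comparison descriptive, since fourteen clustered archive cases cannot support prevalence estimates or a claim that genotype determines the pattern.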